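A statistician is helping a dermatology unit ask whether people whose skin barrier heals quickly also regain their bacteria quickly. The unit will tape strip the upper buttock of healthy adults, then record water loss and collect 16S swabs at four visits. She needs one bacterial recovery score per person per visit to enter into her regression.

Each profile mixes skin DNA, S, with contaminant DNA, C, making the contaminant fraction C/(S + C). Stripping lowers S until, near 15 strips, it is undetectable and that fraction approaches one. Scores referenced to the fresh wound would therefore measure distance from contamination.

So take surface and 10-strip baselines from separate patches on one buttock. On the other, make one 15-strip wound per visit. Regress each person's weighted UniFrac distances to both baselines on water loss. Findings differ among laboratories, so first verify these depths by qPCR against blanks.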